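To measure how stretch stimulates protein synthesis, physiologists keep an isolated mouse muscle in a bath. In buffer with glucose and amino acids, growth signals switch on without a detectable rise in synthesis. In complete culture medium both rise, possibly because it is more nourishing.

Microbiologists rank strains of the skin yeast Malassezia furfur by the pigment they make from tryptophan. A capable strain can stay pale on simple Tween 80 agar yet brown on other media, possibly because that agar has no added sulfur.

Both systems receive the obvious raw material, and both underperform in sparse surroundings.

**Exercise**

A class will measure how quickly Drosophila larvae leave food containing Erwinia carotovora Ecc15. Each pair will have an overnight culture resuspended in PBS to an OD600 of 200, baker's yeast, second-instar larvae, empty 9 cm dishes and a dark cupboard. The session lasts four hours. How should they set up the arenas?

**Solution**

The bacteria, like the muscle and the skin yeast, must do something for the assay to work. Yeast paste is their apparent supply, and the gel beneath is their bath. Choosing plain agar for its neutrality would leave essentially every larva on the food, and the class would record indifference.

The analogy points to nutrition, but the remedy has to be known: the plate must supply nutrients even though yeast is present, apparently so that stationary-phase cells can resume metabolism. Pour LB agar, with 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per litre. Mix 100 µL of suspension into 0.5 g yeast, and rest a 100 µL patch on the plate for 30 minutes. Add at least 40 larvae and count departures over 2.5 hours, against clean yeast on LB.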